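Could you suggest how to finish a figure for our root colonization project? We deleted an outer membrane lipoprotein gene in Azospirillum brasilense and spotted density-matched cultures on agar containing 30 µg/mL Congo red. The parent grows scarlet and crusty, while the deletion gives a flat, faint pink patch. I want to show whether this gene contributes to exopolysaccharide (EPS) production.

The usual next move is to put the gene back and photograph the restored color. That would leave your question open. Congo red can inhibit envelope mutants at staining doses, leaving less material to stain, and restoring the gene also restores dye tolerance.

Make viable counts your priority. Spread tenfold dilutions of parent, deletion and complemented strain on your medium with and without Congo red, in triplicate. For each strain, divide colony-forming units per mL on dye by those on plain agar. A ratio clearly below the parent's shows sensitivity.

Then examine EPS on separate plates, trying calcofluor white at 50 µg/mL and trypan blue at 20 µg/mL. These doses come from Myxococcus, where evidence for the problem is itself limited, so verify that each dye distinguishes your parent from an EPS-deficient control. Reduce any dose that hinders growth.

Lower survival with normal alternative stains means Congo red sensitivity without a detectable EPS defect. Weaker staining with both dyes, despite comparable growth, supports reduced EPS. Your deletion could also have both defects.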